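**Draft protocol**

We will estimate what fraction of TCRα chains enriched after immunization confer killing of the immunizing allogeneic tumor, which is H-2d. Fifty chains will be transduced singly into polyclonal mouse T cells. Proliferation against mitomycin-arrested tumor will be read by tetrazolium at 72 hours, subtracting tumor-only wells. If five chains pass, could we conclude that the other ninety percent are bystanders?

**Comments**

The tumor's own metabolism adds color, but your subtraction deals with that.

The harder problem is inferring inactivity from one missing consequence. If that consequence takes more than the activity itself, the tally will run low. Phage biologists meet this when they count hosts by plaques: a phage may produce offspring yet fail to spread through agar far enough to make one.

Your tally requires killers also to divide, which they may not do measurably, probably because the tumor offers too little costimulation. Tumor-only proliferation can overlook about half of the killing chains, so you would overstate the bystander fraction. Amend the protocol as follows.

1. Treat H-2d and responder-strain splenocytes with 25 µg/mL mitomycin C for 45 minutes at 37°C, and wash three times.
2. Alongside the tumor assay, culture 300,000 splenocytes with 100,000 responders for 72 hours, in triplicate.
3. Advance chains that significantly exceed their backgrounds and control T cells in either assay, together with a sample of those failing both.
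4. Incubate with untreated fluorescent tumor at 2:1 for 24 hours, including a syngeneic tumor control, and stain with propidium iodide.
5. Base your estimate on specific killing, and report chains never tested for it as undetermined.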